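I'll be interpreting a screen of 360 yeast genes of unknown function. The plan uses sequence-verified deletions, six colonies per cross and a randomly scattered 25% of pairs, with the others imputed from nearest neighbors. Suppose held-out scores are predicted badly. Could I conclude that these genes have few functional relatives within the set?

Mislabeled strains would be most people's first thought, but sequencing covers that.

The weaker link is searching for look-alikes among records with little overlap. Independent gaps compound, because a blank in either record removes that position from the comparison. True resemblance probably then gets lost among coincidences.

Two of my genes would share only about 360/16 partners, or 22 to 23. Relatives could be present and go unrecognized, so I'd risk blaming biology for a failure of layout.

Once half the map or more is missing, a random panel crossed with all genes can impute better than scattering. Reports from other labs conflict, so I'll check by repeatedly thinning a dense map with known complexes to 25% in both ways. If scattering fails even there, its failure on my genes would say little.

If the panel does better, I'll propose 46 random genes crossed against everything, including each other. Those 15,479 pairs double the overlap and leave nearly 700 random nonpanel pairs for validation, excluded from all similarities and features.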